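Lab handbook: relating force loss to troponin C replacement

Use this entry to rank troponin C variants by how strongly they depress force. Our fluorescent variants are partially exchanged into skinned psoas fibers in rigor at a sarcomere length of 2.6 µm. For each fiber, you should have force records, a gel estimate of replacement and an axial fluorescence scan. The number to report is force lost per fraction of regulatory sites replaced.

Most people first divide force loss by the gel fraction. That can understate potency, because rigor exchange favors the I-band, whereas force arises in overlap.

1. Map overlap as it was during exchange. It runs from half the sarcomere length minus the thin-filament length to the thick-filament tip, measured from the M-line. Crowding there probably hinders incoming protein.
2. Image small beads to obtain the point spread function, because I-band light spills into the A-band.
3. Fit total intensity with separate overlap and I-band densities convolved with that function. Start nonspecific binding at 10%, since some label sticks elsewhere.
4. Fit uniform labeling too. Experience differs among laboratories, so confirm the bias before correcting for it.
5. Calculate overlap replacement as gel fraction × overlap density / mean density, weighting the mean by thin-filament length in each region. Divide force loss by this value, because it counts sites that myosin can reach at this length.
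6. Use intensity-normalized polarization for any structural claim, since brightness mainly records where the variant went.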